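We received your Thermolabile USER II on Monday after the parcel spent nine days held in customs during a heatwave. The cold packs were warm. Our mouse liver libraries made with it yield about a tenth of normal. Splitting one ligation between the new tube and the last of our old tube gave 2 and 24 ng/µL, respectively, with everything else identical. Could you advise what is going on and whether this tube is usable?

The new tube has almost certainly lost most of its activity in transit, and I would not use it for libraries. This enzyme is designed to be inactivated by heat, and your split ligation isolates it as the cause of the twelvefold drop. Without efficient cleavage at the uracil, the hairpins stay closed and amplify poorly.

1. Request a replacement, sending the order and lot numbers, customs tracking record and your 2 versus 24 ng/µL result. Ask for dry ice or local stock, and have the import paperwork ready. Mention anything else in that parcel too.
2. Keep ligated samples at −20 °C until it arrives, and save any old enzyme for the most urgent ones.
3. If you cannot wait, borrow standard USER and digest for 15 minutes at 37 °C. It does not heat-inactivate in the same way, so add a bead cleanup if your protocol relies on that step.
4. Redigest any unamplified material already treated with the damaged tube. The uncut hairpins should be intact, so good enzyme should recover most of the yield.

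Extra enzyme or longer digestion might help somewhat, but the remaining activity is unpredictable. Extra PCR cycles will not restore lost complexity either, so remake the weak libraries from leftover ligation where possible, especially for quantitative comparisons.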